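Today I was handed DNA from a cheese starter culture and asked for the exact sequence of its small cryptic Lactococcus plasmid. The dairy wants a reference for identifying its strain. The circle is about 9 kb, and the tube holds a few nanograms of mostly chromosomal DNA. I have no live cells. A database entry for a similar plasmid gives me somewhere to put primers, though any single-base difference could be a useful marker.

I should use PrimeSTAR GXL with two primers facing inward across about 130 bp of unique sequence, leaving roughly 85 bp between their 3′ ends. My instinct says the little amplicon will consume the reaction, but the full circle plus overlap should accumulate alongside it. That gives me a second, internal copy of each site. An outward pair would merely return the database sequence at those positions, so it will serve only as my amplification control.

I will put 1 ng DNA into 10 µL with GXL buffer, 0.25 U enzyme, 200 µM dNTPs and primers at 0.25 µM each. My program is 30 seconds at 98°C, then 30 cycles of 10 seconds at 98°C, 15 at 60°C and 120 at 68°C.

I will sequence the larger gel band, assemble de novo, clip the terminal primers and collapse the overlap. Only reads running past a primer's 5′ end count toward its site. Mismatch recovery there rests on geometry alone, so I will verify that region with a separate flanking PCR.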